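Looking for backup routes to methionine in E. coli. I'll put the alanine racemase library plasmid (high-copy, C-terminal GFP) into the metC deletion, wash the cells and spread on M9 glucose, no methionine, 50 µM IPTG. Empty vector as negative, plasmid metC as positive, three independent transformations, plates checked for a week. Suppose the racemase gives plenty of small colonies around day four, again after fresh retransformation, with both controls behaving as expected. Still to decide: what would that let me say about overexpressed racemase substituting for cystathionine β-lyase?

The construct makes a racemase-GFP fusion, and the empty vector doesn't test untagged racemase, so could the rescue belong to the tag? GFP would have to supply the missing function or give the racemase chemistry that it otherwise lacks. Neither is likely. GFP is a separately folding barrel with no pyridoxal phosphate site or known role in sulfur metabolism. Alanine racemase already uses the same cofactor as MetC and removes an amino acid's α-proton, which is also an early step in cystathionine cleavage. A terminal tag could change stability or the amount of active enzyme, and therefore how soon colonies appear. That matters little to a claim that is already about overexpression, so the tag doesn't change my reading.

Plenty of colonies, recurring after fresh transformation, point to the plasmid as the cause, since chromosomal suppressors would be rare and would not follow it into fresh cells. The negative control rules out methionine carryover and background growth, while the metC plasmid shows that the strain can be rescued on these plates.

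I can say that overexpressed alanine racemase partially substitutes for cystathionine β-lyase in vivo, supplying enough methionine for slow growth on minimal glucose medium. Small colonies at day four fit a weak backup route, most simply explained by promiscuous cystathionine cleavage. I'll record it as multicopy suppression of the metC deletion, with direct cleavage as the proposed mechanism.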